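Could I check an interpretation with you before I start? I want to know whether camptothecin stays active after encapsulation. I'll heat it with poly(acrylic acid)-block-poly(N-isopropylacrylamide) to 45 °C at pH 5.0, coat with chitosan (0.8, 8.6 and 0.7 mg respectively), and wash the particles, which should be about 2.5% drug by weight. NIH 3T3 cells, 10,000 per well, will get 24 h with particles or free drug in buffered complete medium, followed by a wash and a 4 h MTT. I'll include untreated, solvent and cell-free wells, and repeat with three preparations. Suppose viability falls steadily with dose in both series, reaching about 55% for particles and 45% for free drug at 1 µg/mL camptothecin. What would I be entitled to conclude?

Let's start with what the cells receive. At 2.5% loading, 1 µg/mL camptothecin (about 3 µM) comes with roughly 39 µg/mL of carrier. Could that be doing the damage? Even if it were all poly(acrylic acid), we would add only about 0.5 mM carboxyl groups, too little to acidify buffered medium appreciably or strip out much of its calcium. The poly(N-isopropylacrylamide) block is generally well tolerated at this level, and washing removes residual small molecules. Chitosan can damage membranes, but we probably have only a few µg/mL, largely complexed and weakly charged at pH 7.4. The carrier would need to remove nearly half the signal to explain our result, which is implausible, whereas micromolar camptothecin readily does that to dividing fibroblasts.

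Next, what does handling do to the drug? Warming to 45 °C is mild, and pH 5.0 favours the active lactone. In medium, the lactone opens towards the poorly active carboxylate, so our free drug weakens during exposure while encapsulated drug may be partly protected but slower to become available. That could easily account for a ten-point difference either way, but it cannot create activity from inactive drug.

Finally, the wash may not remove everything unencapsulated, because camptothecin is poorly soluble and any crystals could pellet with the particles. They would have to supply a substantial share of the dose to mislead us. A quick look under polarized light is worthwhile, although nothing described points to that.

So we can conclude that the encapsulated preparation retains camptothecin activity, with a broadly similar effect to free drug over 24 hours, provided doses rest on measured loading. Empty particles at 40 µg/mL would be a useful confirmation, and we should expect them to read near untreated cells. We cannot convert 55% versus 45% into a fraction of activity retained, distinguish killing from growth arrest, or say whether release occurred inside or outside the cells.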